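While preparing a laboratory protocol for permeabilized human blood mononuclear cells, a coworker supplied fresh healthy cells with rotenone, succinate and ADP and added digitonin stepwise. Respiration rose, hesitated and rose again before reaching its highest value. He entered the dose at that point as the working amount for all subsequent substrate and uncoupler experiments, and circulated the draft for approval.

The two-phase rise is the detail that matters. It is characteristic of these cells under those conditions, and the dose at its summit is too strong for a complete experiment. His trace cannot reveal this, because the first casualty is uncoupled capacity (E), which he never measured.

Before approval, he should try several lower doses, each in its own chamber with at least 5 million cells/mL. The optimum is usually 3–6 µg/million cells, although that range rests on limited evidence and needs checking with his lot.

Each chamber gets digitonin, pyruvate and malate for about 15 minutes, followed by ADP, glutamate and succinate to establish ADP-stimulated capacity (P). Gradual FCCP additions, without oligomycin, then establish E. Both are corrected for the rate left after rotenone and antimycin A.

The protocol should specify the dose that brings E closest to P while preserving high values of each. If P trails E, he should suspect unopened cells. If E trails P without FCCP overshoot, or both decline, he should use less.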